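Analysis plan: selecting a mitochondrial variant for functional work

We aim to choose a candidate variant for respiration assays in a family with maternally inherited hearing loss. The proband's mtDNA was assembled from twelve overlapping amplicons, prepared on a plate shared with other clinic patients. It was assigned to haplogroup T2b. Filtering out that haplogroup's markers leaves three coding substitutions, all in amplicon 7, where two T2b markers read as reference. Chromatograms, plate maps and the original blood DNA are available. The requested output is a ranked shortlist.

All five departures from T2b lie within one PCR product. Because mtDNA does not recombine, the assembly may combine two patients, and the candidates may be ordinary markers of another lineage. Ranking will wait until we know which parts belong to the proband.

1. We will list all differences from the reference, confirm the best-fitting lineage, and tabulate extra and absent variants by amplicon.

2. We will search the phylogeny and the plate for a second lineage explaining them, and see whether the switch coincides with amplicon boundaries.

3. Leaving out private variants, we will sum the conflicts against each lineage and keep the lower total. Coding transversions and indels count 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. A total of 3 warrants investigation, and 6 strongly suggests a mosaic. Low totals cannot exclude exchanges between close relatives.

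4. We will retest both sides from the original blood DNA, never from stored products. This is the decisive step. Amplicon 7 is the likelier intruder, but if it alone is the proband's, its variants will reproduce while most of her genome remains unread. We will therefore sequence it completely, with overlaps, and read distinguishing sites in at least one other fresh amplicon, or all eleven if DNA permits.

5. Each new product will be classified independently. If amplicon 7 now agrees with reconfirmed T2b, it will be replaced entirely. If it holds and the majority changes, the whole genome will be resequenced. If both reproduce and fit one lineage, the private variants will be accepted. Two persisting lineages will prompt checks for contamination and nuclear copies.

6. We will verify expected markers and raw-read agreement in overlaps, seek a donor among the plate's genomes, including near-identical ones, and examine it for a reciprocal swap.

The shortlist will be drawn afresh from the verified genome.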